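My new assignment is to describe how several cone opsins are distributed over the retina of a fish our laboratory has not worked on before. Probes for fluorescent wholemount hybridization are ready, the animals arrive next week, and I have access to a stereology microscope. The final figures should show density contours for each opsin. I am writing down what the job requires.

A fluorescent dot in a wholemount is a cell that stayed attached through permeabilization, hot incubation and repeated washing, and also took up probe. Cones lost along the way leave no dot. Such counts can therefore run low and give misplaced peaks, and neither finer sampling nor correcting for shrinkage recovers them. Cell loss is the likely explanation, though the evidence is narrow. I will let the probes identify cones and let unhybridized tissue provide densities.

First, I will mark the orientation of both eyes, hybridize one, and only fix the other.

Second, I will match fluorescence to brightfield throughout the hybridized retina, recording the cone type and positive fraction for each opsin in intact areas.

Third, I will lay the unhybridized retina photoreceptor side up and tally single cones and double-cone pairs separately with the optical fractionator. About 200 systematic random sites, with extra sampling at peaks, is my plan for reaching a coefficient of error below 0.1.

Fourth, I will divide counts by frame area in mm². An opsin found in one member of every pair takes the pair density. For partial expression, I could multiply by the mean positive members per intact pair in the other eye's matching region, but that is untested and assumes mirror-image eyes and true negatives.

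Fifth, I will apply a Gaussian kernel matched to grid spacing and read off the peaks.

Finally come the checks. A square mosaic should have about two pairs per single cone. For opsins filling a cone type, regional ratios of labelled to morphological density below one suggest loss or failed labelling, although shrinkage may hide either. Any dip gets a brightfield inspection.

An opsin confined to some otherwise indistinguishable cones must be mapped from its label, in several fish, with densities described as likely underestimates. Very rare cells get plotted individually.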